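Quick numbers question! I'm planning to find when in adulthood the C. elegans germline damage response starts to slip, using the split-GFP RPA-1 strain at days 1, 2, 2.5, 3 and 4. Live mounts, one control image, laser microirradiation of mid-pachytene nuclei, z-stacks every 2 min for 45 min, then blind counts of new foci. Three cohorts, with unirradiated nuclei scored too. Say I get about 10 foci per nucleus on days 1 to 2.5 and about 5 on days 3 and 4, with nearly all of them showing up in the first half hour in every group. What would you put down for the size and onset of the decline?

RPA-1 coats the single-stranded DNA exposed when breaks are resected, so new foci report how much damage has been processed far enough to load visible RPA. Your control image removes the meiotic foci already present, and the unirradiated nuclei show what appears during mounting and imaging alone.

With a fixed recording, I'd wonder whether older worms are simply slower and would reach 10 foci given more time. In that case, though, their counts should still be climbing as the movie ends. Nearly all your foci appear by 30 minutes at every age, leaving about 15 minutes of plateau, so the cutoff is a poor explanation for five missing foci.

I'd put down a roughly 50% decline in induced RPA-1 foci, from about 10 to about 5 per nucleus, with onset between days 2.5 and 3 of adulthood. Day 3 is the first age at which it is seen, and there is no further drop by day 4. Give the three cohort means alongside that figure to show its spread.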